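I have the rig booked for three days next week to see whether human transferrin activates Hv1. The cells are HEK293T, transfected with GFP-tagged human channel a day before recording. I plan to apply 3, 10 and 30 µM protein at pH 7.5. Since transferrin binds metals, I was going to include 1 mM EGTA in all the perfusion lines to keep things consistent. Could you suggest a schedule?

Keep EGTA out of your main lines. It shifts activation by around −40 mV unaided and could conceal the whole response.

On day one, make a bath containing only 100 mM HEPES, 100 mM NaCl and 10 mM glucose, at pH 7.5. Run four pH-matched lines carrying bath, 30 µM transferrin, 1 mM EGTA, and transferrin with EGTA. Deliver 1.5 s depolarizations from −60 mV to as high as +60 mV, 10 s apart, and compare the midpoints of Boltzmann fits to conductance.

On day two, collect the dose series and washouts without chelator. Check responsiveness with 500 µM albumin and specificity with an unrelated protein near 80 kDa.

On day three, if transferrin was active, test H140A. This mutant binds zinc poorly, so a normal response weighs against zinc removal. Loss of activity in EGTA cannot settle that question, since saturated gating looks the same.

Before claiming binding, book further time for S3–S4 loop swaps and FRET. Even with those, allow that metal removal may account for part of the shift.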